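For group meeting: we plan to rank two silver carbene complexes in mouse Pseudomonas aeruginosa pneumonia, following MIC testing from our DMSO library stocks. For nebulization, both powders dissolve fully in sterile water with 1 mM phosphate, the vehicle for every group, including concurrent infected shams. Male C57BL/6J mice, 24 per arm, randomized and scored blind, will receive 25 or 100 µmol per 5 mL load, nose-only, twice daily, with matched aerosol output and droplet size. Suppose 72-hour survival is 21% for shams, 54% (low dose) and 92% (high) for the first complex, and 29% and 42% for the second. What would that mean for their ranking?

Those percentages correspond to 5 survivors out of 24 among shams, 13 and 22 for the first complex, and 7 and 10 for the second. Before trusting that order, we should ask whether the mice would really have received comparable treatments. DMSO can coordinate silver, and stored library solutions may contain altered complexes, but those stocks feed only the MIC tests. The nebulized material comes from powder, so its performance does not inherit that history.

The vehicle deserves a moment because silver forms poorly soluble salts. There is no added chloride, and both powders dissolve fully. Each load holds just 5 µmol of phosphate, enough to capture at most 15 µmol of silver even if the complexes released it freely. That would leave most of a 100 µmol load available, so it cannot plausibly explain why the second complex at high dose does no better than the first at a quarter of that amount. Different reactions with airway chloride or protein would be part of the performance we want to rank.

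Could we simply be delivering more of one? Loads are matched in moles, aerosol output and droplet size are matched, and nose-only exposure limits swallowing from groomed fur. Any difference in silver atoms per molecule would affect our explanation, but not the ranking per mole of complex. As for chance, 22 against 10 survivors is a very convincing gap in randomized, blinded groups. The low-dose comparison, 13 against 7, would be inconclusive alone, but it points the same way, and both compounds improve with dose.

We would rank the first complex above the second for 72-hour survival in this model and take it forward, with high confidence in the order. Two doses would not fix an exact potency ratio, and the second complex might still have some benefit over vehicle. Neither uncertainty changes which candidate we choose, and the comparison needs no additional experiment to support that decision.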